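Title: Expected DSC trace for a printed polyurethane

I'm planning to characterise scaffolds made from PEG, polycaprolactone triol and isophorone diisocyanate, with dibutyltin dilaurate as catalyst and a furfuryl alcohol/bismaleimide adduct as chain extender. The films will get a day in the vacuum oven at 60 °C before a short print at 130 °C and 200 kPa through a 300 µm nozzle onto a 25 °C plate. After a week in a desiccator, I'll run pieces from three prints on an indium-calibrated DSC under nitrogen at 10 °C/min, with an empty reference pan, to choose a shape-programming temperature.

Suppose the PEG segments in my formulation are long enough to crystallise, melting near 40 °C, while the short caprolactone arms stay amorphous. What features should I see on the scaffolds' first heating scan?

Printing could alter the trace if it decomposed the backbone, but rapid urethane breakdown needs roughly 200 °C or more. A short spell at 130 °C, with dried material, should do little even with residual tin. It mainly opens the furan–maleimide adducts reversibly, and a week allows substantial re-formation and PEG recrystallisation.

Expect a glass transition at roughly −60 to −30 °C if you start cold enough, followed by two endotherms. The first is PEG melting near 40 °C. The second is broad retro-Diels–Alder cleavage at roughly 100–160 °C, possibly split between endo and exo adducts. Programme the shape between them, at about 60 °C.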